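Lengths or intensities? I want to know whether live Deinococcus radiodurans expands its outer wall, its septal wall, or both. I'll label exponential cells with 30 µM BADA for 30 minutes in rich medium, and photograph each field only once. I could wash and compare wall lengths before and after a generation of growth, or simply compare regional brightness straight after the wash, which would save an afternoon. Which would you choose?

Best answer: People will warn you about bleaching, but with one exposure per field it hardly bears on the choice. What separates your options is that one relies on equal synthesis giving equal signal in two different places. Whenever a region builds material without incorporating the reporter, that comparison understates its contribution.

Your septum is one of those regions, though you couldn't have deduced it and the reason remains unknown. The brightness method would tell you that growth is peripheral, and you would miss the expansion of septum-derived wall.

Choose lengths. BADA labels this species' outer wall and leaves its growing septa essentially dark, which gives you two distinguishable territories to follow as long as the label stays in place. You'll need a membrane stain to trace the dark one, so include 15 µM Nile Red during the final 15 minutes.

Image after washing, and again after one measured doubling, around 130 minutes. Pick 40–50 newly separated, symmetric pairs each time, across independent cultures. At the start, measure one cell's green arc and red-only septum. At the end, measure the green and red-only arcs around a daughter pair, leaving out the new partition. Test each length with a Mann–Whitney test. Longer green arcs mean peripheral growth, and longer red-only arcs mean growth of wall that began as septum.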